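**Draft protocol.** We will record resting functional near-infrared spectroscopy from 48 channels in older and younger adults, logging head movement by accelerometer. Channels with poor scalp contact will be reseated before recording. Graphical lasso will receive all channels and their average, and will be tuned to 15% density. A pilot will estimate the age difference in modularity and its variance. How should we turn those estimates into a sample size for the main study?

**Comments.** Poor coupling through hair is the customary worry, and your contact check addresses it.

Before any power calculation, consider that the channel average is being controlled only by membership of a penalised model. Penalties pull coefficients towards zero, and may do so for a nuisance term as readily as for anything else. The nuisance could then remain in the estimated network.

If your age groups move differently, the pilot difference might be partly artefact. Should that inflate it, you would recruit too few people to detect the real effect.

This is a suspicion borrowed from fMRI, where the evidence is limited and the cause unconfirmed. There, adding the global signal as a node leaves motion associations unchanged, but removing it by regression first reduces them. Graphical lasso alone is affected at around 5–25% density and little affected above. Your optical data may have different boundaries, so use the pilot as follows.

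1. Regress each channel on the average and fit graphical lasso to the residuals.
2. Also fit the unregressed channels, with and without the average, and see whether that node gains edges or alters any others.
3. Across matched densities of 2–50%, correlate modularity with movement, comparing versions by a paired bootstrap over participants.
4. Base recruitment on movement-adjusted estimates from the residual and unregressed versions, taking the larger sample, since regression can also distort group differences.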